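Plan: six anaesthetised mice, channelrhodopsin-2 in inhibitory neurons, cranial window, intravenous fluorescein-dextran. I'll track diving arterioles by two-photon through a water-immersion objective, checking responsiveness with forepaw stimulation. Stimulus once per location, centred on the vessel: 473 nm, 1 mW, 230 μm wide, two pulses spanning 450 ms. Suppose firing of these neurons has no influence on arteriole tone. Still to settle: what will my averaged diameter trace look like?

Let's start by removing the neural route, as supposed, and ask what else the light could do to the vessel. We have 1 mW over a 230 μm spot, which is about 24 mW/mm², and at most 0.45 mJ in total. Haemoglobin absorbs blue light strongly, so some warming will occur. But heat diffuses over a few hundred micrometres in that time, and blood carries some away, so we would expect roughly a tenth of a degree, perhaps a few tenths locally. An appreciable thermal response would probably need something nearer a degree or sustained exposure. Blue light can also relax vessels directly, but that is mainly a concern with stronger or longer trains, and we deliver one brief stimulus per location.

Next we look at the fluorescein, which absorbs 473 nm light very well. It could bleach or generate reactive oxygen species that injure the endothelium. However, flowing plasma quickly replaces the exposed dye, and photochemical injury generally takes far longer illumination than half a second. Neither should produce a meaningful diameter change here.

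That same excitation will send a flash of green fluorescence into our detector, and a filter that blocks the blue laser will not stop it. This could saturate the image or distort the fitted width during the pulses. We should gate the detector or discard those frames. Such an artefact would start and stop with the light, whereas a real vascular response would develop and decay over seconds.

So we expect an essentially flat averaged trace at baseline, with small residual fluctuations from vasomotion and measurement noise, and perhaps a gap or glitch during the pulses. There should be no consistent dilation or later constriction. Forepaw stimulation should still dilate the same arterioles, showing that they were able to respond.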